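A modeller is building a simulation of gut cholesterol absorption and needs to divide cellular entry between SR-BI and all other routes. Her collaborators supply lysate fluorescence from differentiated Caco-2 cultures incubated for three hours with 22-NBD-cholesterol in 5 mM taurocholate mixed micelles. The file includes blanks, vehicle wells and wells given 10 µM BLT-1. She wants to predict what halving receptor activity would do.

Begin with what produces a reading. Let R be the amount of probe acquired through SR-BI, P the amount acquired otherwise, and k the fluorescence per unit. After blank subtraction, vehicle wells give V = k(R + P).

If BLT-1 blocks a fraction e of the receptor route and changes nothing else, treated wells give I = k[(1 − e)R + P]. The fractional drop is therefore:

D = 1 − I/V = eR/(R + P).

Brightness cancels, but R and P still belong to the probe, which may behave unlike cholesterol. When P dominates, D approaches zero even with perfect inhibition. Replication reduces the uncertainty in D without changing its expected value.

For NBD in this system, expect D near zero. For 21-methylpyrenyl-cholesterol, expect it above 0.6. The existing file could thus erase a major pathway from the model. Obtain the parameter as follows.

1. Establish carrier dependence. Supply each probe at 5 µM in lipid mixtures with 2 or 5 mM taurocholate for three hours. Pyrene uptake should climb by an order of magnitude, and NBD only modestly.
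2. Convert signals to amounts. Rinse with buffer containing 2 mM taurocholate, dissolve cells in 0.5% SDS and use standards prepared in lysate. Read pyrene at 330/400 nm and NBD at 470/530 nm.
3. Pilot BLT-1 with both probes, then choose replication from the responsive tracer's drop and scatter.
4. Calculate that tracer's receptor share, f = D/e. With specific but incomplete inhibition, D is a lower bound.
5. Predict relative uptake at half activity as 1 − f/2, assuming other routes stay constant.

Do not simply equate NBD uptake with passive entry. That mechanism is an inference, and high-dose ezetimibe in Caco-2 cells or SR-BI deletion in mouse macrophages can diminish its uptake. Evidence is limited and inconsistent across laboratories, so check ezetimibe and SR-BI or NPC1L1 knockdown in the cultures being modelled.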